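Dear student, how would you tell an unresponsive preparation from a hungry one?

Stretch an isolated mouse muscle in buffer with glucose and amino acids, and its growth signals switch on without any detectable gain in protein synthesis. In complete culture medium, both rise. The fuller medium may supply something that the buffer lacks, though nobody knows what.

Likewise, fly larvae abandon yeast containing Erwinia bacteria when it sits on nutrient agar, yet stay when it sits on plain agar. The bacteria probably need more than yeast to make their repellent. In both cases, something that looks like enough food leaves the response hidden.

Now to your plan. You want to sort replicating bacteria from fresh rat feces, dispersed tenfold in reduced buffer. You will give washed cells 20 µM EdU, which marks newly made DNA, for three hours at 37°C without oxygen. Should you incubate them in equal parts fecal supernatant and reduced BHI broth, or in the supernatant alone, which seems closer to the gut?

Your second option asks for costly work in a thin medium, and cells that are short of supplies can look incapable. The supernatant corresponds to the muscle's buffer or the plain agar, and DNA copying to the missing response. I would expect too few labeled cells, and you might call an active community dormant.

Take the mixture. Mouse fecal bacteria show essentially no labeling after three hours in diluted supernatant, probably because it cannot sustain replication, whereas a 1:1 mixture with reduced BHI labels about as well as pure broth. For rats this is only a suspicion, so first compare 0, 25, 50, 75 and 100% broth, with no-EdU controls. Keep the least broth that performs about as well as pure broth. Since you will have fed the cells, report their replication potential in that medium, and make no claim about replication inside the rat.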